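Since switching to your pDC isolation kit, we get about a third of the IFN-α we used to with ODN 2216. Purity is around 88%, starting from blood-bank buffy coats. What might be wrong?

My first suspect is the selection method, if you've moved from untouched to positively selected cells. In order, I'd check these:

1. Antibody binding can inhibit IFN-α production, especially through BDCA-2 (CD303). Use negative selection, and stain for purity on a separate aliquot.
2. The cells may be stressed by older buffy coats or longer processing. Use blood under 24 hours old, check viability, rinse out EDTA buffer and add IL-3 at 10 ng/mL.
3. Lower cell density disproportionately reduces the response. Plate 50,000 live pDCs per 200 µL round-bottom well with 1 to 3 µM fresh ODN 2216.

Your 88% purity wouldn't explain a threefold drop. Split one buffy coat between both kits, keeping unseparated PBMCs as a control. If only our kit underperforms, send us the results and lot number. If everything is low, check the blood, ODN and ELISA.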